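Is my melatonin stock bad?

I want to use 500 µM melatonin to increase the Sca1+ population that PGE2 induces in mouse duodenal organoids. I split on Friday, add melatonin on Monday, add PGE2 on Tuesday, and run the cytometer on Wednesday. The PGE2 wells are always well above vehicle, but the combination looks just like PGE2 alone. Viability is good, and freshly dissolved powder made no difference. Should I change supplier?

Change your calendar first. Freshly plated organoids have a burst of YAP activity lasting about 72 hours, and yours spend it untreated over the weekend. Melatonin appears to keep that activity going rather than trigger it, so it can enhance with Day 1 addition and do nothing with Day 3 addition. PGE2 works at either age, which is why those wells gave you no warning.

Split on Monday, add melatonin or vehicle on Tuesday, refresh with or without 500 nM PGE2 on Wednesday, and harvest on Thursday. Reduce the PGE2 if it saturates the response. Keep all four groups the same age to account for the background from splitting. Using live-cell Sca1+ percentages, compute (both − PGE2) − (melatonin − vehicle) for each biological replicate. Look for consistently positive values, and confirm with Clu.

The mechanism is partly inferred, so check it in your line. Stain untreated wells for nuclear YAP through Day 4, and run both schedules with the same stock and exposure lengths. If only the early schedule works, your bottle is fine.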